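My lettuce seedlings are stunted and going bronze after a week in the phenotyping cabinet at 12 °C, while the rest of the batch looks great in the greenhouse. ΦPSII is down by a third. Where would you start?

I'd start with the light level, because my best bet is too much light for 12 °C. Cold slows growth and carbon fixation, so ΦPSII falls and lettuce often makes anthocyanin, which looks bronze over green. Measure at leaf height and try about 150 µmol/m²/s for 12 to 14 hours a day. Some lag behind a warmer greenhouse is normal regardless.

To check for damage, measure Fv/Fm in both groups after 30 minutes of darkness, since ΦPSII depends on the light and temperature during measurement. Around 0.80 or above suggests acclimation, while below about 0.75, especially after a full night, indicates lasting photoinhibition.

Next, check the roots. Cold, wet compost restricts phosphorus uptake, which also stunts and reddens seedlings. Let soggy trays drain, water less often and give a complete feed at half strength. If the plugs are dry or the leaf edges crisp, suspect the airflow instead, shield the trays and aim for 60 to 70% humidity.

The quickest test is to shade a few seedlings by half and feed a few others. Better Fv/Fm under shade within three days points to light, while greener new growth a week or so after feeding points to nutrition. If neither helps and cold isn't your treatment, raise the cabinet to 18 to 20 °C. If it must stay cold and fires saturating pulses more often than hourly, cut back to hourly and see whether ΦPSII recovers. Frequent pulses can inhibit Arabidopsis in cold, bright light, though that may not hold for lettuce at 12 °C.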